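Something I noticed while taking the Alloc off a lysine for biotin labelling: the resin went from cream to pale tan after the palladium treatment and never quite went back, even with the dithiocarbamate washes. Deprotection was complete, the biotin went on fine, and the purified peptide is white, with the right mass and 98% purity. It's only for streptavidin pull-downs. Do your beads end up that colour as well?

A pale tan is very common after Alloc removal, and nothing you describe suggests a problem. It is most likely a trace of palladium trapped in the beads. Dithiocarbamate removes soluble complexes well but does little to deposited metal, which mostly stays with the resin at cleavage. With a white peptide at 98% and the right mass, go ahead with the pull-downs.

There's no need to change your method, but if you'd like paler beads next time, these habits help:

- Use bright yellow tetrakis(triphenylphosphine)palladium, since green or brown catalyst has partly decomposed.
- Run two treatments of 20 to 30 minutes, each with about 0.1 equivalents of fresh catalyst and 20 of phenylsilane in DCM, under nitrogen and vented.
- Rinse promptly with DCM and DMF, then wash three times for five minutes with 0.5% sodium diethyldithiocarbamate in DMF, and finish with DMF. Judge by whether the washings run colourless.

Tan beads can disguise a faint Kaiser result, so keep a few from before the biotin coupling as a positive control, or check a small cleavage by LC-MS. Measuring residual palladium would only be worthwhile if this peptide later went into animals or a metal-sensitive assay.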